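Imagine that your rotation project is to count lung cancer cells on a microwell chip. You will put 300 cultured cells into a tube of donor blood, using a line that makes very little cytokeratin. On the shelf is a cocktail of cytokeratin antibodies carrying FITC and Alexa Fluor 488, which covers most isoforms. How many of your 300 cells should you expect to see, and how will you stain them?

Low-cytokeratin lung cells, spiked into blood and read on these chips, escape that directly labelled cocktail about nine times in ten. You would see around thirty. It finds most cytokeratin-rich cells, so a bright positive control won't warn you.

Stain in two steps instead. Apply unlabelled versions of the antibodies, wash, and add a fluorescent secondary that cannot bind your leukocyte marker antibody. Expect roughly half to three-quarters of your cells. Patient samples are an open question, so before going there, compare both stains on your weakest relevant line. For this project, order the unlabelled antibodies.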